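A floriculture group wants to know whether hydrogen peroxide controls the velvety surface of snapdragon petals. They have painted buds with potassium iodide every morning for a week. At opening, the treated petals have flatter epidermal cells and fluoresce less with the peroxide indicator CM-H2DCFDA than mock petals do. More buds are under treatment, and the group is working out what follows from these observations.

A peroxide indicator cannot tell you what happened to superoxide. The superoxide pool depends on its production and removal. Peroxide forms downstream of it, but that ordering does not prevent peroxide from influencing either rate. If peroxide restrains superoxide accumulation, scavenging peroxide lets superoxide climb.

Mature Arabidopsis petals appear to behave this way: repeated iodide makes them brighter with the superoxide dye dihydroethidium (DHE). One treatment can therefore move two quantities, and interpreting it takes two measurements.

Prepare mock, iodide and 5 mM n-propyl gallate groups, the last as a control that should lower DHE. Stain matched petals separately for 30 minutes in 40 µM DHE or 10 µM CM-H2DCFDA, washing the latter three times. Choose DHE gain on iodide petals and CM-H2DCFDA gain on mock, check all groups for saturation, and fix both. For each dye, calculate:

R = (treated − background) / (mock − background).

The Arabidopsis pattern predicts R above one for DHE and below one for CM-H2DCFDA. Findings vary among labs and tissues, so test this in snapdragon. If it holds, flattening cannot be credited to peroxide loss alone.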